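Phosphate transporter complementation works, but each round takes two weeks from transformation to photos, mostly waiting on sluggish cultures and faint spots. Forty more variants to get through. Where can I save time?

Your biggest saving is running all forty variants in one or two batches. Transform in 96-well format, and include empty vector and the unmodified transporter on every assay plate.

Next, keep cells in their best selective growth conditions until the assay. That means galactose if your strain depends on GAL-driven PHO84, or high phosphate for a pho84 mutant. Strains lacking all five transporters can also grow on 1 mM glycerol-3-phosphate (G3P), an organic phosphorus source. Skip restreaking and the second liquid culture: pick three colonies per variant into shaken deep-well plates, grow for one or two nights, wash twice in phosphate-free medium (starve four hours after G3P), adjust to OD 1 and spot fivefold dilutions with a multichannel. Save glycerol stocks from the same wells.

Faint spots most likely mean the assay is too stringent. While the transformants grow, test your controls at 0.05, 0.2, 1 and 5 mM phosphate, at pH 4.5 and 5.5, since proton-coupled transporters often prefer acidic medium. For the five-transporter mutant, also try 1 mM G3P, added filter-sterilized after cooling. It supports basal growth, so weak variants may show sooner, but score only a phosphate-dependent advantage over empty vector, which grows too. Use whichever separates the controls earliest. If the positive control is faint throughout, try a stronger promoter. Check also that your phosphate-free base has enough potassium, and add KCl if needed.

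Allow three or four days for transformants, two for cultures and three for spots, photographing daily. That is eight or nine days for the set. If spots remain hard to score, liquid growth curves can rank the variants in two or three days.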